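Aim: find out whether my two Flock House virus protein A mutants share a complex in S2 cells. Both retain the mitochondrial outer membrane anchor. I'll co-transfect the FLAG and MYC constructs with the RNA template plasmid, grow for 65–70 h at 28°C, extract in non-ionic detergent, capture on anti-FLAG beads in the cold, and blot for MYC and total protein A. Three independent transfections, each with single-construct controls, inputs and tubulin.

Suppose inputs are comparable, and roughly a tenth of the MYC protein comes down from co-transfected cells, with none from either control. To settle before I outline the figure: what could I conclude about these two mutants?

Your single-construct controls deal with MYC protein sticking to the beads and with antibody cross-reaction, so the recovery depends on the FLAG partner. What remains is when and how the two became associated.

They could in principle meet after lysis. To explain your result, though, about a tenth of the MYC protein would have to find a FLAG partner in a cold, dilute extract, having failed to do so while concentrated on the same mitochondrial membranes for much of three days. Protein A normally self-associates on those membranes, so assembly in the cell is much the likelier source. Mixing separately transfected cells just before extraction would test this directly, but I would expect much less recovery and wouldn't hold up the figure for it.

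The shared anchor also raises the possibility that both proteins ride down on a membrane fragment. Non-ionic detergent in ordinary excess dissolves the mitochondrial outer membrane well, so a properly cleared extract is unlikely to retain enough fragments to give 10% recovery. Reprobing for porin would show whether yours was an exception. Bridging by RNA or a host protein is more plausible, particularly with template present, but that would still be a shared complex. It only limits what you can say about direct contact.

You could conclude that the two mutants associate in a common, detergent-stable complex when co-expressed in S2 cells, and therefore that their mutations do not abolish this association. A tenth is a respectable yield, since capture is incomplete, washing loses material and MYC-only complexes escape the beads, so don't present it as the fraction associated in cells. Show inputs, controls and eluates together and describe the result as co-immunoprecipitation, leaving open whether binding is direct, as strong as wild type, or able to support replication.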